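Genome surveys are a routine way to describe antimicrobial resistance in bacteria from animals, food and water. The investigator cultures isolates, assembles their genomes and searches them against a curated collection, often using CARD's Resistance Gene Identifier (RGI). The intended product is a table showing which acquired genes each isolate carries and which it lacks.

Run RGI with `--include_loose` before scoring any gene as missing. Its default output omits hits below a gene-specific bitscore cutoff, which can exclude even a full-length protein of 99% identity. Evaluate all hits by similarity and coverage, starting from at least 80% identity and 80–120% of reference length, with the alignment spanning most of the reference. These values are unvalidated, so inspect borderline cases. Screen every assembly with ResFinder as well, keeping imperfect matches. Record intact genes supported by both as present, decide discrepancies by direct alignment, and describe negatives as "not detected".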